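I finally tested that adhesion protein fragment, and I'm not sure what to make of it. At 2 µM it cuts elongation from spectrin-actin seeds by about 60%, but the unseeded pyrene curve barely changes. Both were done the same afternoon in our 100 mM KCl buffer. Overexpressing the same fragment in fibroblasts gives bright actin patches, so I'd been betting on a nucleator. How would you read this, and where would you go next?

I'd read this as barbed-end binding, either partial capping or slowed growth with the fragment attached. Spectrin-actin seeds report almost purely on barbed ends, whereas the unseeded curve depends on both filament number and growth rate. Your nucleator idea survives, because extra filaments growing more slowly can leave that curve unchanged, and cappers often nucleate in vitro. However, unseeded curves are also less sensitive to elongation, so this isn't yet evidence for it.

Monomer sequestration is less likely, since it should clearly delay unseeded assembly too. Side binding or bundling could also reduce the number of working seeds. The cell patches won't distinguish these, as bundling, stabilization and aggregation can all produce them.

Next, I'd titrate the fragment from about 20 nM to 10 µM in the seeded assay, at both 1 and 3 µM actin, with a matched storage buffer control. Capping should give similar fractional inhibition at both, while sequestration needs roughly stoichiometric fragment and weakens with more actin. Inhibition approaching 100% fits a simple capper, and a partial plateau suggests a leaky one. Confirm by diluting pyrene F-actin to 0.1 µM with and without fragment. A capper should slow depolymerization and a sequesterer shouldn't, although side binders can slow it too.

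If you worked at room temperature near pH 8, 100 mM KCl could also hide nucleation while sparing capping. Warmth and lower pH favour assembly and may reveal it, though not for every protein. Repeat the unseeded assay at 37 °C and pH 7.0 in 100 mM KCl, and check for any activity in your original conditions with only 25 mM KCl, each against matched actin alone.

The deciding experiment is TIRF, in whichever conditions look most promising, with about 1 µM actin, 10 to 20% labelled, with and without 2 µM fragment. More filaments growing more slowly would mean nucleation plus end inhibition, while unchanged numbers with pauses or slower growth would mean inhibition alone under those conditions. Repeat with profilin, because nucleation that vanishes there is unlikely to explain your patches. Without TIRF, compare phalloidin-stained filaments at matched polymer levels, and check bundling with a 10,000 g spin.

In the fibroblasts, try brief labelled-actin incorporation after gentle permeabilization. Strong incorporation at patches indicates free barbed ends, whereas little favours capped or stabilized filaments.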